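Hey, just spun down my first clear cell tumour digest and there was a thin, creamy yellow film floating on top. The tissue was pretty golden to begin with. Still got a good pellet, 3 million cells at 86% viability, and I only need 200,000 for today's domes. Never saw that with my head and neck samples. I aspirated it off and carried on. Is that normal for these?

Yes, that's normal, and aspirating it was fine. Clear cell tumours are packed with lipid, which makes the tissue golden and floats up when cells break during digestion. Head and neck tumours generally have far less. Some intact, lipid-rich cells can float too, but with 3 million at 86% viability you have plenty.

Plate your 200,000 as planned and freeze the rest today at about 0.5 to 1 million per vial. Keep a small pellet for DNA as well, so you can later check that the organoids match the tumour, since normal kidney cells can overgrow these cultures.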